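Pharmacologists using a sensor for Gs, a protein that relays messages inside cells, would reasonably take its signal to mean Gs activity. But two such sensors also respond to activation of a related family, Gq/11. When a receptor switches on both families, Gs gets the credit for the whole response.

Immunologists can be caught out by mice engineered so that one kind of white blood cell glows more brightly than another. The distinction works in healthy animals but largely vanishes during Listeria infection of the spleen. The biology in these cases is unrelated. What they share is an identifying sign that stops being unique when circumstances change.

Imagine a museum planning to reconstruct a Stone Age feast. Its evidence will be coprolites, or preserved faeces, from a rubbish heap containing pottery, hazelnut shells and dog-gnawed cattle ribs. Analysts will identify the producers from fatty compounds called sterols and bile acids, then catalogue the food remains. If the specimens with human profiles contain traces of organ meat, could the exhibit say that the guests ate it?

Here the fats are the identifying sign, and the gnawed ribs reveal another diner who might share it. Coprolites that pass as human chemically can indeed hold plenty of dog DNA. Dogs may acquire the profile by eating people's food or faeces, but that idea is untested, and the observations are too scarce to prove the chemistry wrong. The museum nevertheless risks serving its guests the dogs' dinner.

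Wherever dogs lived, a human lipid profile needs support from host DNA before it can speak for human diet. That applies even to specimens with nothing doglike about them. Analysts should extract about a quarter of a gram from each interior, read two to four million DNA fragments, and compare dog and human matches with those in soil and laboratory blanks. They should also look for the damage typical of old DNA, and consider whether dog was itself eaten. Specimens dominated by dog DNA should be labelled possibly canine and their contents left off the menu.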